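A detector adds together everything that falls in its channel, and when the unwanted part varies, we are apt to blame the thing we came to measure.

Take voltage imaging in brain slices. Archon1 is a famously steady indicator in laser-lit cells, yet lamp-lit slices containing it can lose several percent of their brightness in seconds. Lamps excite it poorly, so what fades may be the tissue's natural fluorescence, though that explanation is untested.

Or take metabolites measured in feces by NMR. Their narrow peaks stand on a raised floor, probably made by large molecules that survive extraction. The floor's height changes from sample to sample, and gets included in the peak areas. The smallest peaks are overstated most.

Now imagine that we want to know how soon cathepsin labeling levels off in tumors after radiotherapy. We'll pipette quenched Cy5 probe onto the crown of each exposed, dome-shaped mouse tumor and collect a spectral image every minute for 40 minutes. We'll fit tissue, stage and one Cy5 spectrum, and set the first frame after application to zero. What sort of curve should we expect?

Our zero includes a supply of reagent that is going to dwindle, and a shrinking background cancels part of any real increase. Intact probe gives off some light. That is our raised floor, and it sinks as probe runs off the dome or is consumed, just as the slice's background may fade. Expect the curve to rise too little, and perhaps to flatten early. We might announce that labeling has finished while it is still under way.

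You can correct a slice with an unstimulated sweep, but you can't rerun this droplet without its enzyme. Fortunately, intact probe can have its own spectral shape. We know that for one Cy5 probe, and must check it for ours. Capture the intact spectrum on skin the moment the probe goes on, and the activated spectrum on tumor at its maximum, around half an hour. Strip the matching autofluorescence from each. Provided that they differ reproducibly, fit both, with tissue and stage, using nonnegative weights, and read the plateau from the activated component.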